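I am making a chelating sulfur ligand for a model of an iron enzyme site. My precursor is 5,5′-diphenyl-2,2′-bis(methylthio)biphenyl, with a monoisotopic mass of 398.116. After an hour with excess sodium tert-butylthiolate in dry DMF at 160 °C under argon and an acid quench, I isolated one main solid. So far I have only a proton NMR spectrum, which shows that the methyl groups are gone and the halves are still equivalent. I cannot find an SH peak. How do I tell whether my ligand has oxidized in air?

Spectra like yours arise whenever both methyl groups disappear and the product remains symmetric. The dithiol and cyclic disulfide both qualify, but so does the dibenzothiophene formed when one sulfur leaves and the other bridges the rings. All three share an aromatic coupling pattern, and the last two both lack SH. With your substrate and conditions, the dibenzothiophene is the leading candidate, so establish the sulfur count before asking about oxidation.

1. Obtain a high-resolution mass spectrum with soft ionization. This is the deciding measurement. The neutral dithiol would be 370.085 (M − 28.031), the disulfide 368.069 (M − 30.047), and the dibenzothiophene 336.097 (M − 62.019). Allow for the ion type. If the lightest species could be a fragment, request sulfur analysis.

2. Find the protons ortho to the central biaryl bond, which show only small couplings of up to about 2 Hz. In a planar dibenzothiophene these are deshielded bay protons, expected above roughly δ 8 in CDCl₃. The twisted alternatives should appear further upfield. Use references with similar substituents.

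3. Treat a small portion with borohydride. Formation of a thiol that can be reoxidized indicates the disulfide. The dibenzothiophene should come back unchanged.

4. For firm confirmation of ring closure, make an authentic sample. Brominate dibenzothiophene at positions 2 and 8, which correspond to your 5 and 5′ positions. Perform a Miyaura borylation, attach the phenyl groups by Suzuki coupling with bromobenzene, and compare the spectra.

5. If a sulfur has gone, no reductant will recover your ligand. Return to the precursor, try shorter or cooler reactions, and check the sulfur count each time.

The precedent for this closure is very limited. Aromatic ring formation is a plausible driving force, but the mechanism, scope and temperature threshold are unknown, so test any new conditions on a small portion.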